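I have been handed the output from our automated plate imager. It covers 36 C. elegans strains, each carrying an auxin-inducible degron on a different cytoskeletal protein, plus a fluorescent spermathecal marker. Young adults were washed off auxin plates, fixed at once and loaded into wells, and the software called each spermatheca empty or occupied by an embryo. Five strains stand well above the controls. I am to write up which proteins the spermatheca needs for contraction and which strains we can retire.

The imager gives me large numbers, but every animal was crawling until fixation. Body wall contractions may help push embryos through a weak spermatheca, so a strain could score normally here and still fail most transits when held still. Imaging more wells would not reliably reveal that. I can promote five strains, but I need movies before retiring any of the other 31.

1. I will check the counts against untagged controls on auxin and against plc-1 RNAi, which should fill nearly every spermatheca. Raised occupancy or embryo fragments will advance a strain.
2. I will film the rest, beginning with paralogs and pathway partners of the hits. Anything unfilmed stays unresolved.
3. I will immobilize live young adults on 5% agarose with 0.05 µm polystyrene beads. Controls must almost always complete transit, or I fix the mounting first.
4. I will record one of the first three ovulations, ideally the first, at one frame per second until exit or for 30 minutes. DIC should do, and GCaMP would add calcium information.
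5. I will classify transits as successful, trapped behind a closed valve, returned to the gonad arm, or retained with the valve open. Unfinished transits count as failures.
6. I will time entry (start of entry to distal neck closure), dwell (neck closure to valve opening, possibly negative) and exit (valve opening to closure behind the embryo).
7. The chance of missing a failure rate p in n animals is (1 − p)^n, so five movies miss a 60% defect 1% of the time and a 30% defect 17% of the time. I will start with five and extend to at least ten after any abnormality.
8. I will compare failures with identically mounted controls by Fisher's exact test, compare timings, and report both assays. Only strains normal in both get retired, with a note that depletion may be incomplete.

Evidence for such misses is thin, and help from movement is untested. Sensitivity to mounting could look the same, so I will call any new hits defective under immobilization.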